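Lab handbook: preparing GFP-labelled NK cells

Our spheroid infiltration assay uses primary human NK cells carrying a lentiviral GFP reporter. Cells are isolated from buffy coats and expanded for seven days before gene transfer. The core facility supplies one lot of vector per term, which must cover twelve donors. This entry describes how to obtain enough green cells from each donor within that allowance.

People usually add vector or an enhancer, but ordinary medium is too runny for either to pay off well. Thickening it yields about five to eight times the transduction without detectable damage.

1. Request BaEV-pseudotyped vector and titre it on NK cells. VSV-G barely benefits, apparently because its receptor is scarce.
2. Calibrate each 3% methylcellulose stock (about 56 kDa), because grades vary. Time 0.1–0.8% dilutions by capillary at 37°C, calculate cP ≈ 0.69 × sample time / water time, and interpolate log viscosity.
3. Set the finished mixture to 3 cP, counting every addition. This matters most, since both thinner and thicker mixtures perform worse.
4. Plate 100,000 cells with vector and 100 U/mL IL-2 in 200 µL. Leave out enhancers, which are inferior alone and superfluous here.
5. Wash with warm medium at 24 hours, as waiting adds nothing.
6. Assess viability, live GFP-positive yield and killing on day nine, because pseudotransduction distorts early counts.
7. On first use, include donor-matched unthickened wells, neighbouring viscosities and reduced doses, since the supporting evidence is limited.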